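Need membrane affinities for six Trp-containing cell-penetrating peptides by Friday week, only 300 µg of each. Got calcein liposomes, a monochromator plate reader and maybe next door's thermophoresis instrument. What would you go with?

I'd use tryptophan fluorescence titrations in the plate reader, with fresh, dye-free liposomes. It needs no labeling, and 300 µg is about 150 nmol of a 2 kDa peptide. Calcein release reports permeabilization, so coefficients fitted to it can misstate binding, and cell-penetrating peptides often bind well without causing leakage.

Extrude 100 nm vesicles, say 70:30 POPC:POPG, in 10 mM HEPES with 150 mM NaCl at pH 7.4. Check peptide stocks by A280 and use low-binding tubes. Hold peptide at 2 µM across twelve lipid concentrations: zero and a twofold series from about 1 µM to 1 mM. Triplicates at 100 µL use about 7 nmol per peptide. Incubate in black nonbinding plates until the signal is steady, which can take an hour, then read from the top, exciting at 280 nm and scanning 310 to 400 nm.

Subtract matching lipid-only blanks, and run the same series with free tryptophan to correct for scattering losses. Fit the intensity change near 330 nm against lipid concentration and report an apparent partition coefficient. Repeat at a second peptide concentration, since bound cationic peptide neutralizes the surface and weakens further binding. If one coefficient won't fit, split each spectrum into a blue-shifted bound band and a free band with its position and width fixed from peptide in buffer. The free band's amplitude relative to the lipid-free well gives the fraction unbound, so you can compare the six at matched concentrations.

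Try one peptide tomorrow, because UV sensitivity is the main risk. If the signal is weak, go to 5 µM or borrow a cuvette fluorimeter. If the signal is good but barely changes, pellet sucrose-loaded vesicles in an ultracentrifuge and measure the peptide left in solution.

Ask next door now whether their thermophoresis instrument is the label-free UV model. If so, it's a good backup that uses very little sample. Otherwise you'd need a fluorescent label, which costs time and can change a short peptide's affinity.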